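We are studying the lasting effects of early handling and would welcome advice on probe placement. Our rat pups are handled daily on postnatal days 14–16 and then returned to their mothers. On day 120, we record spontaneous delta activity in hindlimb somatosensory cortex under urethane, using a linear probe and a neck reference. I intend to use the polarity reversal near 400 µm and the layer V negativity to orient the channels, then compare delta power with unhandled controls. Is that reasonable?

Yes, your landmarks suit these recordings. They would fail if you recorded during days 14–16, when middle-layer synaptic currents are immature and a layer VI generator dominates. At that stage the reversal is gradual and lies around 750–900 µm, despite nearly adult layer thickness. What matters is age at recording, and by day 120 the middle-layer sinks have developed.

I would proceed as you propose.

1. Insert the probe perpendicular to the surface, span the cortex and note the position of the pia.
2. Keep the neck reference and use the same anaesthetic protocol in both groups.
3. Calculate delta power as mean squared voltage at 0.5–3 Hz on every contact.
4. Identify the abrupt reversal near 400 µm, in layers II–III, with positive waves above and negative waves below.
5. Take the largest negativity as your layer V channel, and confirm it with your usual track histology.

Compare power at matching layers, treating each rat as one observation. You do not need a separate series of pup recordings or any depth adjustment.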